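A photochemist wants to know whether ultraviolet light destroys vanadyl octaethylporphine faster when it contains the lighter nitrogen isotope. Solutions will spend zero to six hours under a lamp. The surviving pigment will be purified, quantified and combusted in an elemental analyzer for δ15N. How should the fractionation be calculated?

Whether UV is dispensable matters when it merely prepares pigment for persulfate oxidation to nitrate. Here light drives the reaction under study, and combustion handles the analysis, so the exposures stay.

If heavy molecules react at α times the rate of light ones, the survivors' isotope ratio follows R/R0 ≈ f^(α − 1), where f is the fraction remaining. Taking logarithms gives δ ≈ δ0 + ε ln f, with ε = 1000(α − 1) in per mil. Irradiate as planned, include dark controls, and take ε from the slope of δ15N against ln f.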